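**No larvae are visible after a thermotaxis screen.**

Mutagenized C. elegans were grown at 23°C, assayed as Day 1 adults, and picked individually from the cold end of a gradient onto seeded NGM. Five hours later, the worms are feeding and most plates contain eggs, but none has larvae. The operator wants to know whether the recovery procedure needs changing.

Keep the procedure and wait, because laid eggs need roughly eight to ten hours to hatch. Recovery becomes difficult when selection occurs around Day 4, after self-sperm run low. That situation calls for young males and can benefit from a one-day FUdR pulse at the start of adulthood. These animals were picked on Day 1 and are self-fertile, so neither measure is needed. Inspect the plates tomorrow, allow the broods to grow, and retest each line. Discard the occasional plate that remains barren after several days.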